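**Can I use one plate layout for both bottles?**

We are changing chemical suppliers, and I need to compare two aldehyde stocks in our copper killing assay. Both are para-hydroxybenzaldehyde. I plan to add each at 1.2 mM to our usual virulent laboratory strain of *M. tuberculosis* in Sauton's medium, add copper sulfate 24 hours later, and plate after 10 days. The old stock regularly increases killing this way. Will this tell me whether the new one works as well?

Putting every stock on one pretreatment schedule is standard, and it can mislead when the stocks are different aldehydes. Methylglyoxal, for example, protects if given before copper and sensitizes if given with it, while para-hydroxybenzaldehyde sensitizes after pretreatment and seems protective on simultaneous addition.

Your bottles contain the same compound, however, and you are using its sensitizing schedule in your established strain and medium. One layout is right, so go ahead.

Test both stocks on the same cell suspension, across a few copper concentrations around 30 µM, since partial killing moves from run to run. Include untreated and copper-only wells, plus aldehyde-only wells for each bottle. The latter will reveal whether the new material is toxic by itself.

At each copper dose, work out log10(combination / aldehyde only) − log10(copper only / untreated) for each stock. If both give negative values that agree within your ordinary variation over independent repeats, accept the new supply. A simultaneous-addition arm would not help you make this decision.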